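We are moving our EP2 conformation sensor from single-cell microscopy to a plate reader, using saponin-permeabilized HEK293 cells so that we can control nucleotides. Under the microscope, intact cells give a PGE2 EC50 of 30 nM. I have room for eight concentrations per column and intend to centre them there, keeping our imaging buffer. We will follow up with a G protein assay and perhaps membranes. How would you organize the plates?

Centre the plates higher. Opening cells often lowers prostanoid receptor affinity itself, so even a readout without amplification can shift. Allow for an EC50 of 150 to 300 nM after saponin, and 300 to 900 nM, or 10 to 30 times your present value, in membranes. The cause is unknown, and keeping the buffer will not protect you.

1. Load 0.009, 0.03, 0.09, 0.3, 0.9, 3, 9 and 30 µM, if solubility allows. This covers an unchanged EC50 yet reaches 97% of maximum after a 30-fold shift.
2. If you can spare wells, first add A = 300 nM, followed by a saturating dose in the same well. Divide the first response by the final one to get f. For a Hill slope of one, EC50 = A(1 − f)/f. Recentre on that estimate.
3. Include intact cells on each plate, and establish both plateaus before normalizing.
4. Examine raw baselines and amplitudes. A flat trace might mean the sensor is already active, in which case extra PGE2 may not help.
5. Test for a real affinity change with antagonist Schild plots, or fit exponential washout rates on your microscope. Weaker antagonism or faster washout supports a loss. Label every value with its preparation.
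6. In the G protein follow-up, titrate GTP around 1 µM, subtract the response to GTP alone, and verify that apyrase abolishes signalling. Low GTP may hide an affinity loss by stabilizing receptor–G protein complexes.

These factors rest on one laboratory's work in HEK293-derived cells, and results elsewhere are mixed. Let your intact wells tell you whether they hold, particularly if you make membranes by homogenization, and do not extend them to GPCRs generally.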